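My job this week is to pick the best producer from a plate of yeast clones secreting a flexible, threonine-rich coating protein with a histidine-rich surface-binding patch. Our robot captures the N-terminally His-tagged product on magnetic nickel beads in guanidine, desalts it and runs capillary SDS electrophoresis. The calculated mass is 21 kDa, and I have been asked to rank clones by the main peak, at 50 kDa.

Before ranking anything, I need to know what that peak contains. O-glycans slow migration in a capillary too, so a clipped chain could appear larger than the whole protein should. Bead capture does not guarantee the tag either, even in guanidine, because the native histidine patch could probably bind alone. I might be selecting for a fragment.

I will run the eluate on a gel, compare anti-tag and anti-target blots, and have the major bands Edman sequenced, highest included. I will count the peak as intact product only once both termini are supported.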